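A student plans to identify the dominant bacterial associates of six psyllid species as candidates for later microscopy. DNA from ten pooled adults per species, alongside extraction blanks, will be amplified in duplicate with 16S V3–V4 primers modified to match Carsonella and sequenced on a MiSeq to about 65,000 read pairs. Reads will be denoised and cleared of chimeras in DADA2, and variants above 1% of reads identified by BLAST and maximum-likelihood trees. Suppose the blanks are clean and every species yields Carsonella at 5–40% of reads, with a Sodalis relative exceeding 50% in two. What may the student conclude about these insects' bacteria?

Let's start with the read budget. If we keep roughly 70% of 65,000 pairs after filtering, merging and chimera removal, we have about 45,000 sequences. The 1% cutoff then sits at 450 reads, against 2,250 to 18,000 for Carsonella and over 22,000 for the Sodalis relative.

Could that cutoff discard real Carsonella? Its AT-rich sequence can amplify poorly with standard primers, but ours have been matched to it. To lose it, we would need its lowest share to drop more than fivefold, or to split among more than five similarly rare variants. We might lose a minor haplotype, but we have already recovered Carsonella from all six species, so no false absence has occurred.

Next we ask whether read share tracks cell number. Carsonella has one rRNA operon per genome but many genomes per cell, while Sodalis relatives can carry up to about seven operons. Alongside PCR bias, that could shift proportions severalfold and reorder the leading taxa. However, turning a 1% associate into half the reads would take roughly a hundredfold advantage, so Sodalis remains a strong candidate. Because the shares must sum to 100%, a low Carsonella percentage need not mean fewer Carsonella cells.

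Finally, we pooled ten adults, so one or a few heavily infected insects could supply much of the Sodalis signal. That leaves prevalence open and argues for examining several individuals under the microscope.

With clean blanks, we can conclude that all six sampled species carry Carsonella, as expected for the primary psyllid symbiont, and that a Sodalis relative dominates the amplicon pool in two. Both are well-supported microscopy targets, as the student intended. Their location, cell numbers, prevalence and any role of Sodalis remain to be established, and rarer bacteria may also be present.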